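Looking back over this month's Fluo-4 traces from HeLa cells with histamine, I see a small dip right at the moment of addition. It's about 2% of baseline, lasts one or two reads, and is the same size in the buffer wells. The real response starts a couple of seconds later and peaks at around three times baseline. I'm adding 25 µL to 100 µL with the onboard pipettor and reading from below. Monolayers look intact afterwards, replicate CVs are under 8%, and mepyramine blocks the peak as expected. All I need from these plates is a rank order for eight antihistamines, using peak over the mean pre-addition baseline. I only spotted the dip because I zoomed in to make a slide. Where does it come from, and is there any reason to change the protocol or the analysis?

It's a harmless addition artefact, and there's no reason to change the protocol or the analysis. Its presence in the buffer wells shows that it comes from dispensing and has nothing to do with histamine. Most likely the tip and the moving meniscus briefly alter how much light is reflected back to the detector, which can happen even when reading from below. Dilution of extracellular dye can also lower the signal, but that would give a lasting step, whereas yours recovers.

The dip is 2% of baseline against a rise of about 200%, and it is over before the response starts, so it enters neither your baseline nor your peak. Intact monolayers, CVs under 8% and block by mepyramine all say the assay is working well. Just make sure the baseline window ends before the addition read, and leave the dip in the slide with the addition time marked.

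Go ahead and rank the eight compounds from peak over baseline, normalised to the buffer and histamine-only wells on each plate. Keep the histamine concentration, ideally near its EC80, and the preincubation time the same for all of them. Some antihistamines equilibrate slowly, so 30 minutes or more is sensible, and any two whose IC50 values overlap across days are best reported as tied.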